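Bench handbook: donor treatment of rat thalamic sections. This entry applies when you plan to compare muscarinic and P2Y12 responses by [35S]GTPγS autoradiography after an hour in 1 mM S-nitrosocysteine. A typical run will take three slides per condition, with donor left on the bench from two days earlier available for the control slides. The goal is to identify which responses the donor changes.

1. Treat the leftover as active. Two days in light and air yields a stock that almost abolishes receptor-stimulated binding, possibly through breakdown products or possibly through changes in the nitrite, acid and base mixture.
2. Measure basal and stimulated binding with buffer, fresh donor, leftover and equally aged thiol-free vehicle, because lost absorbance cannot establish inactivity.
3. Confirm fresh-donor effects with 1 mM dithiothreitol reversal and several fresh S-nitrosothiols. Passing both favors S-nitrosylation over the less likely S-thiolation.
4. Reject any leftover that inhibits, and report changes against buffer.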